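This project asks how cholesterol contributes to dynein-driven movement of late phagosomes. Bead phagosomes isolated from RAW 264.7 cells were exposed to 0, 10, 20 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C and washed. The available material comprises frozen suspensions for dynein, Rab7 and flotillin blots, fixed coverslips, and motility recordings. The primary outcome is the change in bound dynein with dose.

Each band's intensity arises from the number of organelles loaded and the protein remaining on each. A normalized signal, relative to control, consequently equals target retention divided by reference retention. Extraction is expected to spare dynein while roughly halving Rab7 and flotillin, so either reference would create a spurious twofold rise. Because other laboratories' findings are inconsistent, retention will be measured at every dose.

1. Loading will be equalized by optical density at 600 nm, calibrated with bead standards. Each protein will be reported on its own from linear-range exposures. Filipin will confirm cholesterol removal.

2. A blinded analyst will trace dynein staining around at least 20 phagosomes per dose. Trace means should agree with the blot. A reduced standard deviation within traces, at constant mean, will suggest dispersal.

3. Motile fraction and velocity will be scored separately, with treated motor-coated beads controlling for direct inhibition. Reduced movement will not count as evidence of detachment.

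4. Attributing impairment to dispersal will require a second treatment, such as purified lipophosphoglycan, verified to preserve cholesterol, Rab7 and dynein.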